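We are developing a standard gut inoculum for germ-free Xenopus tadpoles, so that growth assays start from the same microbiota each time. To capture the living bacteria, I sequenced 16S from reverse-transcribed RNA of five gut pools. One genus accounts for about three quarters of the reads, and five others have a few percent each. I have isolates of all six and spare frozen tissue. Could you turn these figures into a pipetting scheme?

A scheme copied from those figures could give you far too much of the first genus and too little of the other five. RNA reads depend on ribosomes per cell as well as cell number, so your apparent leader may not even be the commonest organism. Badly proportioned mixtures can support a host less well than sterility does.

Bead-beat the spare tissue, extract DNA, and sequence the same 16S region. Compare leading and rare taxa between the paired profiles at equal read depth, but use DNA for the recipe:

Strain volume = batch volume × its mean DNA abundance ÷ the summed means of all chosen strains.

This assumes separately grown cultures adjusted to one viable density in nutrient-free buffer. Include more members if rescaling lifts the leader well above its surveyed range.

The case for this rests on limited insect work, and findings elsewhere are uneven, so test it in tadpoles. Follow survival and weight in replicate vessels alongside germ-free and naturally colonized animals, then culture their guts. Should the mixture underperform, try less of the leading strain before seeking new isolates.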